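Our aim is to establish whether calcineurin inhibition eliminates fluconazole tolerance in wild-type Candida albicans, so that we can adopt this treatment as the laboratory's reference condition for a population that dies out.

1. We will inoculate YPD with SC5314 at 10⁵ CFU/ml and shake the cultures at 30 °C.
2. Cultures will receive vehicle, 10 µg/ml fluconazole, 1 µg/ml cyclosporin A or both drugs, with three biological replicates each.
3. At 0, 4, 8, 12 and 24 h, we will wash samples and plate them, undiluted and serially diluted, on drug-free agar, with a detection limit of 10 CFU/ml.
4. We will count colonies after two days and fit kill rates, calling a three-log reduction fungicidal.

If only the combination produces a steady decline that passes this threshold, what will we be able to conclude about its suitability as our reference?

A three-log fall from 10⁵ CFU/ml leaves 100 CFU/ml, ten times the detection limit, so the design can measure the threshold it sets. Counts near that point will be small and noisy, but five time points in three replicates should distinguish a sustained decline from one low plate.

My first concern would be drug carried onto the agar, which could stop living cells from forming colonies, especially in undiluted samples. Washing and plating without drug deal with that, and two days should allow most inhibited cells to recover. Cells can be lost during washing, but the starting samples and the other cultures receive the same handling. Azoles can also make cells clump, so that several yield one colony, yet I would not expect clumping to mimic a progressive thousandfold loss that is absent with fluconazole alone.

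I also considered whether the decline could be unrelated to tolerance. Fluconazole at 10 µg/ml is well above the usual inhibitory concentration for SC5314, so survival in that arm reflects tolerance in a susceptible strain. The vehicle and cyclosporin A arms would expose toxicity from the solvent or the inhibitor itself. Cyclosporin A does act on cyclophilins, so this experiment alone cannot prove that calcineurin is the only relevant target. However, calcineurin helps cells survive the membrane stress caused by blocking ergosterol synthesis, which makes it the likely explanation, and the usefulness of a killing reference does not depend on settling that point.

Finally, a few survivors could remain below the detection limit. Indeed, a culture could pass your threshold with 100 living cells in every millilitre. What happens to them after the last sample? You want a population that dies out, so their fate decides the matter, and a rate fitted to the cells that died first cannot predict it. Fluconazole tolerance shows itself as slow growth over several days. If those survivors began doubling only once every five hours, two more days would bring the culture nearly back to its starting density.

From the result described, I would conclude only that cyclosporin A makes fluconazole fungicidal during the first day. Regrowth remains a real risk, so do not adopt the reference yet. Extend the viable counts to 48 and 72 hours, even in flasks that appear cleared, since recovery from very few cells could still be undetectable on the second day. Accept the treatment if counts reach the detection limit and stay there through 72 hours, and reject it for this purpose if they climb again.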